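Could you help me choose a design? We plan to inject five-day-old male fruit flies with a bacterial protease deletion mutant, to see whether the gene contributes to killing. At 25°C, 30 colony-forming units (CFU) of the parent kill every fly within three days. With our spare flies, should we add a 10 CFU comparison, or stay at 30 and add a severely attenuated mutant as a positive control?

Notice that your reference treatment already produces the largest possible outcome. Once a response has topped out, the activity behind it can fall a long way without moving it. Immunologists meet this when a drug removes some of the molecules that display peptides to T cells, yet a control with plentiful peptide looks normal, probably because it still stimulates the cells fully.

Your 30 CFU resembles that plentiful peptide. Small as it sounds, it can give overlapping curves for the parent and a mildly impaired mutant, probably because both overrun the fly's defences. You would then write off the protease. A severely attenuated control would show only that you can detect severe attenuation.

So spend the flies on the lower dose. Check that 10 CFU of the parent kills about 90–95%, adjusting if necessary, and run both strains there and threefold higher, with over 50 flies per group. Plate the inocula, since a slight shortfall can imitate attenuation. Follow the flies for four days, apply a log-rank test at each dose, and repeat with independent cultures. If the mutant lags only at the lower dose, report that the gene appears to make a modest contribution.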